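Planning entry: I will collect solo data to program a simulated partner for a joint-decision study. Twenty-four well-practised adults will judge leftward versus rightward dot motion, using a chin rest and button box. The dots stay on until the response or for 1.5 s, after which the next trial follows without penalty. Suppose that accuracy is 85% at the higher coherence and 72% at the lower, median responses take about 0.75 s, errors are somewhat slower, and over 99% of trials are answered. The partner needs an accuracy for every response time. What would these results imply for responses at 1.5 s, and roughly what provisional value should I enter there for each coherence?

Overall accuracy averages across response times and is dominated by responses near 0.75 s. A natural extrapolation would place late accuracy modestly below 85% and 72%, since slower errors imply a declining curve. That treats the evidence required for a response as constant, with slow errors arising from variation in evidence quality between trials.

The response rate tests this assumption. Allowing about 0.35 s for sensory and motor delays leaves a median decision time of 0.4 s, with 1.15 s available. A diffusion process with fixed bounds and that median has a long tail, leaving roughly 5–10% of trials unfinished. Fewer than 1% are missed here. This favours a criterion that falls as the deadline approaches. No penalty is needed to produce it, because practised participants know the trial length and generally try to answer, though findings on this effect are mixed across laboratories.

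A falling criterion changes the endpoint considerably. A trial still undecided near 1.5 s is one in which the evidence has nearly cancelled out, so longer viewing does not mean better information. The log odds of being correct scale roughly with the net evidence at commitment. Overall log odds are about 1.7 and 0.9, and a bound reduced to a tenth of its typical height gives accuracies near 54% and 52%. Variation in evidence quality pushes both lower still.

A longer motor delay could shorten the predicted tail without urgency, but practised button pressing gives little reason to assume one. Occasional lapses ending in hurried guesses would also pull late accuracy towards chance. Excluding omissions affects too few trials to distort the overall figures.

Enter about 0.52 for the higher coherence and 0.51 for the lower at 1.5 s, with both curves declining smoothly to those values. The results most likely imply that responses at the deadline are close to guesses at either coherence. Confidence is moderate, since this endpoint is inferred from the scarcity of omissions rather than measured.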